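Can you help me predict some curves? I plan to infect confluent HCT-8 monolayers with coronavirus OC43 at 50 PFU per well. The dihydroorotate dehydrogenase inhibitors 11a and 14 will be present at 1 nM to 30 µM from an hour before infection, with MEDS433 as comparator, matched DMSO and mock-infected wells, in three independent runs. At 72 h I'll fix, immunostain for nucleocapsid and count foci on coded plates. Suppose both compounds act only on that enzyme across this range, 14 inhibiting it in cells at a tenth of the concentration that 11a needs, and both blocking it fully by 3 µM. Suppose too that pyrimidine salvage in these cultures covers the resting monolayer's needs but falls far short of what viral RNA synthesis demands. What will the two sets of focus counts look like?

Dying cells would also yield fewer foci, but toxicity would require either another target or a host need for newly made pyrimidines. Your assumptions exclude both: the compounds hit only this enzyme, and salvage sustains the resting monolayer. Once the enzyme is fully blocked, going to 30 µM adds no further stress. The virus, however, runs short of nucleotides, so lost foci reflect real antiviral activity.

Expect two similarly shaped descending sigmoids against log concentration, falling from the DMSO level of roughly 50 foci to few or none on intact monolayers. Compound 14's EC50 will be about tenfold lower, and it will reach the shared floor by roughly 0.3 µM, against 3 µM for 11a.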